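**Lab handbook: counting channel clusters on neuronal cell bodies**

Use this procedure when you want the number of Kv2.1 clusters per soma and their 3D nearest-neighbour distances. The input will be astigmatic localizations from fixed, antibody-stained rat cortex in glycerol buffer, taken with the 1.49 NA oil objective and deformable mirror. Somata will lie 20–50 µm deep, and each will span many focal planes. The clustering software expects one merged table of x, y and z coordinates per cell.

1. **Settle the astigmatism before collecting data.** One fixed amplitude loses z information at these depths, even with correction and nearly matched indices. Planes then fail to stitch, and counts and spacings inherit the faulty coordinates. Clustering parameters cannot repair this.

2. **Simulate the point spread function at each planned depth.** Use our objective and buffer, because amplitudes depend on the optics and medium. A model to start from and adjust includes the index mismatch and subtracts only the modes our mirror corrects.

3. **Tabulate the amplitude that keeps the calibration curve constant.** The curve plots x–y width difference against z, and its slope sets axial sensitivity. Deeper planes need more astigmatism to maintain it. Recalibration alone leaves the slope shallow.

4. **Correct aberrations at each plane, then add the tabulated amplitude.** Correction improves detection and lateral resolution, while the added astigmatism restores z encoding.

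5. **Merge the planes before clustering.** A cluster crossing two planes should be counted once. Run the counts and nearest-neighbour analysis on this merged table.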